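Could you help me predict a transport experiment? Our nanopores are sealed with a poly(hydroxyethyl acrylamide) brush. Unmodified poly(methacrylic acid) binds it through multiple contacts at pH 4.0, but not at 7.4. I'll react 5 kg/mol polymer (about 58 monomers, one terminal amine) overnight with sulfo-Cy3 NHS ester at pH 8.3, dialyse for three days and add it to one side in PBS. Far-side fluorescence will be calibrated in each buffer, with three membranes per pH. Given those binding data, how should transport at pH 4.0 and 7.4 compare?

At pH 4.0, most of PMAA's carboxyl groups are protonated and can hydrogen-bond to the brush. Those contacts offset the cost of inserting a chain into a crowded polymer layer. Because individual bonds break and re-form rapidly, a short chain can move through the brush while staying associated with it, then leave into the polymer-free solution on the far side. At pH 7.4, PMAA is largely ionised and strongly hydrated. It loses that attraction, so the brush acts as a steric barrier.

The binding data concern unmodified PMAA, so it is reasonable to ask whether the labelled chain will behave the same way. To change the prediction, the dye would have to cancel binding at pH 4.0 or supply its own strong binding at pH 7.4. Neither is likely. The NHS ester reacts with the single terminal amine, leaving all of the roughly 58 acid groups available. Sulfo-Cy3 adds roughly 0.6 to 0.7 kDa and a little charge at one end, and it is very water-soluble, with little reason to stick to a neutral, hydrophilic brush. It might shift the rate or the transition pH slightly, but your two conditions lie well apart on either side of PMAA's ionisation transition. Three days of dialysis should remove free dye, and calibration in each buffer covers any difference in brightness.

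Compare the slopes of far-side concentration against time across the three membranes per pH, allowing for an initial lag while the brush loads. The binding data do not fix the absolute flux or the fold difference.

You should see clearly greater transport at pH 4.0, with far-side fluorescence rising steadily, while at pH 7.4 it should stay at or near background.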